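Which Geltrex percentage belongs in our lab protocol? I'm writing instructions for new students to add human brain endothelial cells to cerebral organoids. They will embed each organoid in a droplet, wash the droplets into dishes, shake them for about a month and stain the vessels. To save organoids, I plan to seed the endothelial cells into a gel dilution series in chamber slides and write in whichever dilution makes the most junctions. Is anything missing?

Write in 80% Geltrex as the starting concentration, even if it looks useless in your slides. The cells barely connect in it by themselves, but organoids embedded with them develop surface networks, possibly because gel breakdown brings the cells to the tissue. Your slides will favor soft gel without ever testing its strength. Although 60% generally gives more branching on organoids, those droplets break easily during collection and shaking, which makes 80% a practical compromise.

For each day 8 organoid, combine 20 µL of cold Geltrex with 50,000 endothelial cells in 5 µL of cold suspension. Embed, then set for 30 minutes at 37°C. Feed with endothelial and organoid media mixed 1:7, plus 50 ng/mL VEGF. Shake at about 85 rpm from day 11 and stain for CD31 on day 40.

Breakage could vary between students, so have anyone who wants softer gel try about ten organoids each at 60% and 80%, with equal cell doses. Keep 80% in the protocol unless their softer droplets both hold together and give better networks.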